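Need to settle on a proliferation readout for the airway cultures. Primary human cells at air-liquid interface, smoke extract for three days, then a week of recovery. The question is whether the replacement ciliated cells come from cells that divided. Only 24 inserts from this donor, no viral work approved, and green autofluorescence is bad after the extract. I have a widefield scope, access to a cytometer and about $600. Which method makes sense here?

Use an EdU pulse and chase, imaged on the membrane with a far-red azide. The label persists through differentiation, whereas Ki67 will be gone by the time cells are ciliated. A small kit and one antibody should roughly fit your budget.

1. Spend four inserts on a pilot, including a smoke-exposed control without EdU, to check background and that ciliation tolerates labeling.
2. Split the other 20 between smoke and vehicle, with five each at recovery days 7 and 14, since a week may be short for new cilia.
3. Add 2 to 5 µM EdU basally from the start of exposure through recovery day 4, refreshing at each feed.
4. Wash off mucus, fix in 4% PFA for 20 minutes, permeabilize in 0.5% Triton and click with a 647 azide, after confirming you have a Cy5 filter.
5. Stain FOXJ1 with a 555 secondary, add DAPI, and score EdU in at least 500 FOXJ1-positive nuclei per insert. Two nuclear signals are much easier to match on widefield than nuclei and cilia.

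Halve the fixed membranes so you can confirm cilia with acetylated tubulin, or cut sections if nuclei overlap. Check that smoke really depletes ciliated cells, because unlabeled ones could be survivors. Flow is better for very rare double positives, but consumes whole inserts and can lose ciliated cells.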